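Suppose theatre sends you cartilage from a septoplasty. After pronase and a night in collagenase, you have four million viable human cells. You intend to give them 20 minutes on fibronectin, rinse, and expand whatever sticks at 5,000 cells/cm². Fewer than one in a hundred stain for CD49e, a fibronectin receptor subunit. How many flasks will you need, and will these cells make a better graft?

Expect about half of them to stick. Fibronectin holds many cells besides progenitors, and CD49e staining won't predict how many. Even the articular figure of 10% would leave you about fivefold short.

So multiply your viable input by 0.55, and allow 35–70% for donor variation. That gives 2.2 million cells, possibly 2.8 million. Divide by your seeding density and you need 440–560 cm². Have eight T75 flasks ready. On the day, subtract the cells in the supernatant and rinses from your input, then confirm by microscopy, since lost cells look like attached ones in that sum.

Will the graft be better? No matrix advantage has been shown, so unsorted cells are a sensible default. Grow attached, unattached and unsorted cells to the same passage, and expect similar growth and abundant CD44 and CD90 throughout. Measure their matrix in three-dimensional culture. Also test collagens I and II and differentiation to bone, fat and cartilage, because the collagen evidence conflicts, as does that on the potency of unattached cells.

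These expectations rest on limited evidence, and laboratories disagree, so check them with your first few donors.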